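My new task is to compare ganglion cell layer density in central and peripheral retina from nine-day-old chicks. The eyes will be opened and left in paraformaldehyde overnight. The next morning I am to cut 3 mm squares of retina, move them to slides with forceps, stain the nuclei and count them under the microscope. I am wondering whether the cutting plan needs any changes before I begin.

Corners would concern me if I were recording from living chick retina, where they tend to start spreading depression that can suppress light responses across a piece. There I would cut a rounded outline and carry the tissue on a spoon.

These eyes, however, will spend the night in fixative before I cut any squares. Fixed tissue cannot carry a wave, so rounding would gain me nothing. I will cut the squares as planned, hold them by the edge to spare the counting area, and proceed with staining.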